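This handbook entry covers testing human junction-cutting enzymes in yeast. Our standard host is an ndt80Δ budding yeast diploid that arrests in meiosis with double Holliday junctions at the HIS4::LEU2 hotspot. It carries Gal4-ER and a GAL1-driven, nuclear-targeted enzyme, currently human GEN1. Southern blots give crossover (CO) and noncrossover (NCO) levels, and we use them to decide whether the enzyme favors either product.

Induce the enzyme only after background product formation has stopped. Arrested cells keep making double-strand breaks, which feed young intermediates that mature into NCOs. GEN1 may cut these too, displacing NCOs that an uninduced culture still makes. Subtracting that culture can therefore make an unbiased enzyme look CO-specific.

1. Add REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1 to the host, so that rapamycin pulls an essential break-forming protein out of the nucleus. Retain Sgs1, because normal crossover-designated junctions need it to form efficiently.
2. Sporulate until Zip1 staining shows 80–85% of cells fully synapsed, usually at seven hours. This lets junctions accumulate first.
3. Split the culture, adding 1 µg/mL rapamycin or vehicle. Allow about an hour for breaks to approach background, confirming that interval in a pilot.
4. Sample for a baseline, then split each culture between 4 µM β-estradiol and vehicle. Collect through twelve hours.
5. Measure junctions in psoralen-crosslinked, XhoI-digested DNA. Two-dimensional gels should show mostly interhomolog double junctions that disappear as products appear. Measure products as percentages of lane signal after XhoI and NgoMIV digestion.
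6. Confirm that junctions, COs and NCOs plateau with rapamycin alone, while NCOs rise without it. The calculation depends on this plateau, so if it is missing, check depletion and induce later.
7. In the culture given both drugs, calculate (final CO − CO at induction) / (final NCO − NCO at induction). A value near one indicates unbiased resolution, and higher values indicate CO bias.
8. Induce Cdc5 to comparable levels in mus81Δ and mlh3Δ controls to show that the assay discriminates. Expect CO bias and roughly 1:1, respectively. Without either nuclease, Cdc5 slowly yields Top3-dependent NCOs, so late NCOs do not prove cleavage.

Cleavage of young intermediates is inferred, and the evidence comes from one hotspot with little replication. Report only large differences, and apply them only to accumulated junctions.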